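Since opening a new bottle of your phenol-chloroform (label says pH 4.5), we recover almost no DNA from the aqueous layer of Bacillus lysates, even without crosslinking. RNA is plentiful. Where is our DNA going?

Your DNA is going into the interphase and organic layer. Phenol at pH 4.5 is meant for RNA isolation, and DNA needs about pH 8 to stay aqueous.

1. Switch to phenol:chloroform:isoamyl alcohol (25:24:1) equilibrated with Tris at pH 8, mixing in any supplied equilibration buffer.
2. If you kept the extractions, remove the aqueous layer and add an equal volume of 1 M Tris base to the remainder. Mix for 10 minutes, spin at 12,000 g for 15 minutes and ethanol precipitate the new aqueous phase with glycogen.
3. Confirm the fix by extracting half a lysate with each reagent, treating with RNase A and comparing on a gel.

Repeat any interphase occupancy preparations made with the acidic bottle, since free DNA will have contaminated them.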